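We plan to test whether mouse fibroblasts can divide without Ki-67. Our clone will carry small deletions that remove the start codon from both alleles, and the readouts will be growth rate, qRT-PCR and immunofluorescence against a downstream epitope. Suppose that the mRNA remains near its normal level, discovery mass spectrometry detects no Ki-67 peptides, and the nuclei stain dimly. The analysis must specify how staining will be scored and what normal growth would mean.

We will score the dim staining as unresolved and never use the mutant as a blank. Surviving Ki-67 mRNA can yield a little real protein despite start-codon removal, and finding no peptides does not prove absence. Because our claim requires complete absence, we will make an independent null, verify its locus, protein and lack of transcript, and stain it beside mutant and wild type. Mutant signal will count as background only if it matches the null. We will call Ki-67 dispensable for division only if the verified null also divides.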